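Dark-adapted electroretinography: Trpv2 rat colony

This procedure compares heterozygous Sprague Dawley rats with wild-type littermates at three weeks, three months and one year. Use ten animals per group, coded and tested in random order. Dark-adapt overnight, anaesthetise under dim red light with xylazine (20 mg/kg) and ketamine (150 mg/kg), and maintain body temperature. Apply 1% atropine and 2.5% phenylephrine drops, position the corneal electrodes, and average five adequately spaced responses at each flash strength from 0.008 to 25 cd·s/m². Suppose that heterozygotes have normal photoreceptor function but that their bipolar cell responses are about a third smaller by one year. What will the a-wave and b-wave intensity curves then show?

The dark-adapted a-wave, measured from baseline to trough, mainly reflects photoreceptor current. The b-wave, measured from that trough to the following peak, mainly reflects ON bipolar cells, particularly rod bipolar cells. A deficit confined to bipolar cells should therefore separate the two measures.

Retinal illumination also depends on pupil area, so a genotype difference in dilation could in principle affect the comparison. Here both groups receive atropine and phenylephrine, which should dilate the pupils nearly fully, and there is no reason to expect an appreciable residual difference. Even a 10% difference in diameter would alter illumination by only about 0.1 log unit, against a flash range of about 3.5 log units. It would slide both curves slightly along the intensity axis, and could not lower the b-wave plateau by a third while sparing the a-wave. Pupil size does not alter the prediction.

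Expect the a-wave to be small or absent with the dimmest flashes and to grow with flash strength, with the two genotypes essentially overlapping at each age. Both waves may decline with age in both groups, so compare age-matched littermates. Any b-wave separation at three weeks or three months will depend on when the deficit begins. At one year, the heterozygote b-wave curve will rise to a lower plateau, at roughly two-thirds of wild-type amplitude, with the largest absolute gap at bright flashes and a correspondingly reduced b-wave to a-wave ratio.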